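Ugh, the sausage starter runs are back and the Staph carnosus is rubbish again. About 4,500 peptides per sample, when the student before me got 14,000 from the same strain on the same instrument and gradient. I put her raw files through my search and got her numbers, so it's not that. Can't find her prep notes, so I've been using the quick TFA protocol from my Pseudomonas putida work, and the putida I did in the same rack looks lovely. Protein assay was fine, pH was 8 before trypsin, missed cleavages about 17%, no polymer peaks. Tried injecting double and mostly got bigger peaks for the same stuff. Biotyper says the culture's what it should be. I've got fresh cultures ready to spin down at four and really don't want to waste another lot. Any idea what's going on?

My bet is the TFA lysis. It opens putida easily, but in Staph aureus a quick treatment can give far fewer peptides than bead beating, probably because the thick wall lets out just a subset of proteins. Carnosus may well do the same, which the comparison below will check. The cells can all be dead and the protein assay fine, so judge lysis by peptide identifications. It would also explain why injecting more adds nothing.

At four, wash the cells in cold PBS, split each culture into several pellets and freeze the spares. Bead beat one in 2% SDS, 100 mM Tris pH 8, with 0.1 mm beads for six 45 second bursts, cooling between them. Heat at 95 °C for ten minutes, clarify, then reduce, alkylate and digest using SP3. Without a beater, use lysostaphin at 50 to 100 µg/mL for 30 minutes at 37 °C before adding SDS.

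Run your usual prep alongside. You can also try one heated in TFA at 70 °C for three minutes in the hood, but hotter acid may not help and can hydrolyse proteins, so check with an unspecific search that the peptides remain tryptic. Compare peptide counts at equal loads, with match-between-runs off, before committing the spares.

Meanwhile, compare your most intense proteins with hers. A bias towards surface proteins supports poor lysis. Abundant casein or other medium proteins suggest carryover, which three washes should fix. If neither shows up and beating doesn't help, try a mid-exponential harvest, since older cells are tougher and she may have collected earlier.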